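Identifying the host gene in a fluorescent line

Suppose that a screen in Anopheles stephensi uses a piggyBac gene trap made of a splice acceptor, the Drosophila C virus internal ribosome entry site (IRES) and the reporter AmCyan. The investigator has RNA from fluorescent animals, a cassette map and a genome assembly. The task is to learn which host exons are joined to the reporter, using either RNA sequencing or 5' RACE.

Fusion transcripts arise when a host splice donor joins an acceptor in the inserted cassette. Fluorescence shows that the reporter is made, but does not reveal which acceptor was used. In this trap, expect a cryptic acceptor 15 nucleotides before the start codon to be used in place of the designed one, about 200 nucleotides before it. The IRES is then spliced out, and primers or searches anchored just after the designed acceptor miss the transcript. Some transcripts may keep the IRES, so anchor in the reporter's coding sequence, which both forms share.

Since the evidence for bypass is narrow, begin with one fluorescent line. Amplify by RT-PCR from the upstream host exon into the reporter, or use reporter-primed RACE if the host is unknown. Include a control without reverse transcriptase and sequence every product. If only the designed junction appears, linker or IRES primers suit that line. If a downstream junction appears, keep primers in the reporter. If both appear, quantify them separately, because PCR favors the shorter product.

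For RNA sequencing, proceed as follows.

1. Select at least the first 14 reporter bases, and confirm that they have no genomic match.
2. Search both orientations for exact matches. With paired 50-base reads, require the tag to point toward a mate matching at least 47 reporter bases.
3. Read upstream until the sequence leaves the cassette, remove the cassette bases, and map at least 15 host bases. Expect to resolve about one event in ten in a large pool.
4. Search separately for the designed junction, which these reads cannot reach.

For RACE, first try placing every antisense primer in the reporter, and sequence even products that seem too short.

With either technique, compare the junctions with host splice donors, allowing for insertions within exons. Where the IRES is gone, do not assume that translation is independent of the host reading frame. Finish by confirming position and orientation with genomic flanking PCR.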